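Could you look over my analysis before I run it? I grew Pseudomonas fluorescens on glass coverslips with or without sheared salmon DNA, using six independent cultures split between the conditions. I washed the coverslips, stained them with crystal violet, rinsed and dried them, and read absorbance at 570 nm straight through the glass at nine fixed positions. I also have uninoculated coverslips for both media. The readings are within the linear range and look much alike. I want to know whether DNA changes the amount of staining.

You can go ahead with an ordinary paired comparison. Similar crystal violet readings can mislead when the dye is first extracted into ethanol, because one treatment may leave more of it behind in the biofilm. That design calls for a second elution with 10% acetic acid. Your light beam passes through the stained layer itself, so the dye is measured where it is bound and there is no extraction loss to correct.

1. Average the nine positions to get one value per coverslip.
2. Subtract the mean of the uninoculated coverslips from the matching medium.
3. For each culture, subtract the control value from the DNA value.
4. Report the mean of those six differences with its 95% confidence interval, which is the mean ± 2.571 × SD / √6, where SD is their standard deviation.

If the interval excludes any change large enough to matter, you can call staining essentially unchanged. Describe the outcome as attached stainable material, since crystal violet binds DNA and matrix as well as cells.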